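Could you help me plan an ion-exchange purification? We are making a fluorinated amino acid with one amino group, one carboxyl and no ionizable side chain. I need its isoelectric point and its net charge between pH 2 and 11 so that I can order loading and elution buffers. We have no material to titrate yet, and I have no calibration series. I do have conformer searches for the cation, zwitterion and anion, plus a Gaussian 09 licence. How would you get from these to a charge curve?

Most people would calculate both pKa values with IEF-PCM and average them. With UAKS cavities and no fitting, however, those values can be about two units too high. Averaging preserves a shared bias, so you could choose a loading pH at which your supposed cation is mostly neutral.

Base the curve on D-PCM with explicit compensation for electron density that escapes the cavity. This usually trims pKa errors by half a unit to a unit, apparently by reducing the upward shift.

1. Optimize the best conformer of each form with IEF-PCM/6-31+G* and collect thermal corrections. Include water, hydronium and hydroxide, because experimental reference energies may disrupt error cancellation.

2. For every species, run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the extra PCM block. Keep this cavity and basis, since the radii are empirical.

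3. Make sure the logs include compensation, cavitation, dispersion and repulsion. The improvement depends on the compensation being active.

4. Add the thermal corrections. Check that water autoionization yields roughly 15–16 through pKw = ΔG/1.364 − 3.48, using kcal/mol, 298 K and 1 M standard states.

5. Calculate ΔG for proton transfer to water from the cation and then from the zwitterion. Applying pKa = ΔG/1.364 − 1.74 gives pK1 and pK2 respectively.

6. Take pI = (pK1 + pK2)/2. For well-separated constants, the net charge is 1/(1 + 10^(pH − pK2)) − 1/(1 + 10^(pK1 − pH)).

7. Redraw the curve with pK1 moved by a little over one unit either way and pK2 by about two. Order buffers covering that range. On a cation exchanger, load where the charge stays clearly positive and elute by raising the pH past the pI.

Experience with this recipe is limited, and I cannot promise that it transfers to your fluorinated compound. Try a known amino acid first, look at the direction of its errors, and titrate your product when you have some.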